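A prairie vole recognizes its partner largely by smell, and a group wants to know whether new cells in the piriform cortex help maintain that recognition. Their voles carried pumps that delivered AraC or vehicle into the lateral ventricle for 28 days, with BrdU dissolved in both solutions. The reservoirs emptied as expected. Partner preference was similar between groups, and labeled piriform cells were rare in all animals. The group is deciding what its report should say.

A quick report would say that the piriform cortex adds few cells and that recognition does not need them. Neither claim follows, because drugs that never reached this lateral region's progenitors would give the same data.

To see why, call the number of surviving new cells B, the share that take up BrdU L, and the share that AraC eliminates S. The expected counts are V = B × L with vehicle and A = B × L × (1 − S) with AraC.

Drug leaving the ventricle is probably cleared as it spreads. Once clearance balances supply, longer pumping adds little reach. Far from the ventricle, L and S can thus both approach zero. Then V is small however large B is, and behavior is unchanged however important the cells are. Support for this limited reach is qualitative, comes from rats and sets no boundary, so it must be tested in voles. The equations show how.

First, make L independent of distance from the ventricle. Remove BrdU from the pumps and inject it intraperitoneally in both groups, once daily for the whole infusion. Rat practice suggests 50–200 mg/kg as a starting range. Find the lowest dose that gives voles reliable counts without impairing growth. Since injections miss some divisions, V is only an index of B.

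Second, measure S, which the new labeling route has done nothing to improve. Run AraC and vehicle groups before any further behavioral work. Dividing the equations gives S = 1 − A/V, using group means.

Third, calculate S for a periventricular region in the same brains. This separates an ineffective infusion from one with short reach.

Finally, compare the regions. Suppression in both permits the main study. Suppression in neither means delivery and dose need checking. Suppression only beside the ventricle means the piriform progenitors were probably missed, so change the target or try local infusion and validate it afresh.

For now, the report should leave both questions open.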